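A fly driver line is meant to light up chosen neurons so that we can trace their shapes. Yet a line can apparently shorten the branches it labels, possibly through toxicity, and every brain then repeats the error.

Light flashes are meant to report how well a leaf photosynthesises. Given more often than hourly to chilled, brightly lit plants, they can apparently depress photosynthesis and mimic cold injury. In both cases, something alive responds to being measured.

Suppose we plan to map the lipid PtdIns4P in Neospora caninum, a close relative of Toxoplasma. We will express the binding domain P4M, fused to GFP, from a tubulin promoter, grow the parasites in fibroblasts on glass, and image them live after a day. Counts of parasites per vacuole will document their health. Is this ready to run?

Here, too, the label sits inside working cells for hours, long enough to change what they build. P4M is our driver line, and membrane traffic our growing branch, although this time we might gain a structure. In Toxoplasma, abundant P4M creates a bright apical cluster of undersized vesicles carrying dense granule cargo, probably by tying up the lipid. It passes for the Golgi, and growth stays normal.

For Neospora that is only a suspicion, so test it first. Stain a dense granule protein in parasites with P4M, with a non-binding mutant and with no probe, scoring at least 50 vacuoles each in three replicates. Cargo clustering specific to P4M would expose the artefact. Draw the map with a weaker binder such as GOLPH3, at a brightness where cargo matches probe-free parasites.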